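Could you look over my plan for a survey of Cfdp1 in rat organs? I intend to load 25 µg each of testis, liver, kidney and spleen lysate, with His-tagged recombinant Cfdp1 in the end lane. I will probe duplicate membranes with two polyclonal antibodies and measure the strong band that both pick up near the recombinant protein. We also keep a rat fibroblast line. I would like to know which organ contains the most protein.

Establish which band is Cfdp1 before you use the organs. Two antibodies can agree on a band beside a tagged standard and both be wrong. In mouse cells, the band that responds to Cfdp1 knockdown runs around 45 kDa, while a signal around 50 kDa, near the His-tagged protein, is probably cross-reaction. That assignment rests on unquantified blots and one knockdown line, so test it in rat.

1. Knock down Cfdp1 in your fibroblasts alongside a non-targeting control. Confirm by RT-qPCR that the transcript falls. Partial depletion can be enough, but it can also disturb housekeeping transcripts, so check that your references are stable.

2. Look up both immunogens. You need antibodies against unrelated regions, ideally opposite ends, even if that means raising one.

3. Blot equal loads of control and knockdown lysate with each antibody, and stain for total protein. Judge every band separately, however faint. This is the deciding test: the same band should weaken with every antibody while the stain stays even.

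4. Run untagged recombinant protein beside the lysates to judge position. An acidic FLAG tag slows Cfdp1 more than its mass predicts, though whether a His tag shifts it misleadingly is unknown. Your present standard remains good for showing that an antibody recognizes the protein.

5. If an immunogen differs between species, add extract from a divergent species. A conserved-region antibody should detect the candidate in both, and the species-specific antibody only in the matching one. You may need to enrich this phosphoprotein on Phos-tag agarose first. Passing says nothing about the antibody's other bands.

Then run the organs beside the control and knockdown pair, and rank them by the band that weakened. If the strong band holds steady while another falls, set it aside as probably off-target. If nothing falls, leave the identity open and postpone the ranking.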